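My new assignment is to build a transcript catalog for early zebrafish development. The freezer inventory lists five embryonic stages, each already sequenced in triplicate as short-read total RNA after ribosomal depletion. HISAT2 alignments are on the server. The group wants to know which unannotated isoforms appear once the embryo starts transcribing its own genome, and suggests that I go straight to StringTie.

Assembly has to wait. These libraries contain intronic and transposon RNA, and HISAT2 can split unspliced reads between similar neighboring repeats, inventing introns. Those can have canonical motifs and good overhangs in all three replicates, so my usual filters would pass them. I will run EASTR on every sample to test whether each junction's flanks resemble each other and occur repeatedly in the genome. I will remove flagged alignments, screen the guide annotation and then assemble. Since intronic RNA rises as transcription starts, I must report flagged fractions by stage before claiming new splicing.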